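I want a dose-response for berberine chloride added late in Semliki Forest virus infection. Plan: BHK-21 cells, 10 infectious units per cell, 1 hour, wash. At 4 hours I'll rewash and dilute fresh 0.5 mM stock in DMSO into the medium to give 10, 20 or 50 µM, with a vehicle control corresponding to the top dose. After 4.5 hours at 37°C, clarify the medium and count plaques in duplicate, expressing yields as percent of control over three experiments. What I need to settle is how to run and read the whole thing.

Let's work out the dilutions first. From a 0.5 mM stock, 10, 20 and 50 µM require 2%, 4% and 10% DMSO, so our vehicle control contains 10%.

Could the cells tolerate that? Around 0.1–0.5% is usually harmless, but 10% adds roughly 1.4 M solvent. Over 4.5 hours at 37°C, it is likely to disturb membranes, suppress protein synthesis and injure cells, substantially reducing virus output.

That control matches only the top dose. The lower doses would be divided by a damaged baseline, so they could appear inactive or exceed 100% despite real inhibition. Even the matched 50 µM comparison would describe injured cells. We cannot separate drug and solvent effects by normalising afterwards.

We should instead make a 10 mM stock, confirm that it has dissolved, and bring every well, including the vehicle control, to 0.5% DMSO. We keep the infection, washes and harvest as planned, adding a medium-only control and parallel viability measurements at each dose. We then express titres as a percentage of each experiment's matched vehicle. A dose-dependent fall with preserved viability would show inhibition of infectious output between 4 and 8.5 hours, although it would not alone identify assembly or release as the target.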